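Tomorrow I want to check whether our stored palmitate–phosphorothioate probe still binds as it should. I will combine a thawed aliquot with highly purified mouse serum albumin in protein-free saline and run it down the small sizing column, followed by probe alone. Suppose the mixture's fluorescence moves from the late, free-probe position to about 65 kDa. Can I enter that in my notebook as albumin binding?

I can. In plasma I would hesitate, because other carriers can give a 60–80 kDa peak even when albumin is absent. Here albumin is the only protein in the tube, so a shift caused by adding it has a clear assignment. Depletion and add-back would tell me nothing further about identity.

I'll keep the probe concentration and running conditions the same for both injections, subtract an albumin-only blank, and check that the peaks are resolved. If the shift appears, I'll record albumin binding and put the aliquot to use.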